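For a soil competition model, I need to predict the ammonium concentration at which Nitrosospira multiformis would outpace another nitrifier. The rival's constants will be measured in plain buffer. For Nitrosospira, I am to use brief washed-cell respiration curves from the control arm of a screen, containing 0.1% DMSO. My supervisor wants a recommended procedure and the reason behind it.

The obvious move is to intersect the two fitted curves. However, this DMSO dose depresses Nitrosospira's apparent Km and Vmax by about a third, which could move or erase the crossing. That shift is an observation whose mechanism is unknown, and results differ between labs. I'll therefore divide independent cultures, measure to saturation with and without DMSO, and get separate confidence intervals for the changes in both constants. Unless each lies within the error I've allowed the model beforehand, I'll calculate the crossing from solvent-free curves.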